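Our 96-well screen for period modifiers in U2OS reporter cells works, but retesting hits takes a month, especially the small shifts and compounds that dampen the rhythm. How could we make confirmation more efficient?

I'd replace sequential retests with one combined dose-response and toxicity run, then repeat only the survivors. That should take about two weeks.

1. Triage the existing traces into clear shifts, small shifts and dampeners. Flag edge effects, and distrust periods fitted to fewer than three good cycles. With only a few shallow cycles, the direction of a shift can depend on the estimator, so compare a damped cosine fit with separate periods from peaks, troughs, and rising and falling mean-crossings. If they conflict, carry the hit forward as a dampener with its period effect unresolved.
2. Test clear shifts at six concentrations in threefold steps, in triplicate, with matched DMSO and vehicle wells scattered across each plate. Include longdaysin or KL001 as a positive control.
3. Give small shifts fewer doses and more wells. With a well-to-well SD of 0.3 h, about seven wells per group detects 0.5 h at 80% power. Set your minimum worthwhile shift beforehand.
4. Score dampeners on baseline brightness, relative amplitude and damping rate, then run an endpoint viability assay in the same wells. Use resazurin or nuclear counts, since luciferase inhibitors can also distort luminescent ATP assays.
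5. In week two, repeat survivors from fresh powder in the original line and a second reporter, such as Per2-luc alongside Bmal1-luc. Add a washout and resynchronization for dampeners to check reversibility.

Assay-ready frozen cells and ordering powder during triage remove much of the waiting. If reader time is the bottleneck, move to 384 wells, provided a vehicle-only plate shows acceptable period scatter.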